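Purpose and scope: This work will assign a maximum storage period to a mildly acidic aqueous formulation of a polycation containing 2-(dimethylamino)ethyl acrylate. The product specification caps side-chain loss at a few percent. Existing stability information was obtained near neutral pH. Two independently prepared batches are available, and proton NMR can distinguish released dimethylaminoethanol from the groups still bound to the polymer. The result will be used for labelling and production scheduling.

The NMR signal from free dimethylaminoethanol grows as side-chain esters hydrolyse, quickly for about a day and then more slowly, probably because the new carboxylates repel hydroxide. The rate is not proportional to bulk hydroxide. Moving from pH 7.4 to 5 buys roughly a sevenfold slowdown early and a twentyfold one later, far short of the 250-fold that proportionality implies. We will therefore determine both rates at the storage pH, without extrapolating from neutral conditions or averaging across the phases.

1. We will convert the permitted fractional loss L to a budget, B = −ln(1 − L) + ln(1 − x0), where x0 is the fraction already hydrolysed.
2. For scheduling, we will use B/k1 with a provisional initial rate k1 of 0.016 per day at pH 5 and 22 °C. This gives about three days for a 5% allowance. The value rests on limited evidence and may not carry over to other temperatures, charged comonomers or complexed polymer.
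3. We will hold the first batch in its actual formulation at the storage temperature. Spectra will be taken immediately, several times on day one, and daily for at least a week. The released fraction x is the free signal divided by the sum of the corresponding free and bound signals.
4. We will record pH at every sampling, since the polymer can overwhelm a weak buffer. If it drifts, we will strengthen the buffer, preferably phosphate or citrate–phosphate, and repeat the run.
5. We will plot −ln(1 − x) against time and fit an early slope k1 and a late slope k2, choosing the breakpoint t1 from the data.
6. Using the upper confidence bound of each slope, we will set the limit at B/k1 when B ≤ k1·t1, and at t1 + (B − k1·t1)/k2 otherwise.
7. We will age the second batch to that limit and adopt the period only if its total loss remains within L.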